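A hasty reader, seeing gadolinium remove little current from a resting cortical neuron in low calcium and magnesium, would conclude that its sodium leak is small. But gadolinium appears also to block an unidentified current flowing the other way, and the two losses partly cancel. Any measurement by difference sums everything the blocker alters.

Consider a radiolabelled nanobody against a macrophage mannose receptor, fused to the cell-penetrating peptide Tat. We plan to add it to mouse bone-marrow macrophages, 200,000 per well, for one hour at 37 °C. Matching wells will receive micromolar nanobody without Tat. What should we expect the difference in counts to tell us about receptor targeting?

The competitor corresponds to gadolinium, receptor binding to the leak, and receptor-independent attachment to the hidden current. The resemblance is one of accounting only. Here both components add counts, so blocking both would exaggerate targeting.

There is reason to suspect this. With penetratin conjugates, peptide-free nanobody can lower binding to nominally receptor-negative cells, possibly by disturbing nonspecific contacts. Peptides differ, however, and arginine-rich ones, a class that includes Tat, can leave a conjugate almost unblockable. The difference may therefore be small, and even a small one is no assured lower limit on specific binding.

An electrophysiologist can move to a voltage where the unwanted current is minimal. Here we must remove the receptor and measure the unwanted component directly. Prepare wild-type and receptor-knockout macrophages, and assay each with and without competitor under identical conditions. Express counts as a percentage of added activity per matched cell amount. If the knockout is unaffected, simple subtraction suffices. Otherwise, take its decrease away from the wild-type decrease, and carry all four errors into the estimate.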